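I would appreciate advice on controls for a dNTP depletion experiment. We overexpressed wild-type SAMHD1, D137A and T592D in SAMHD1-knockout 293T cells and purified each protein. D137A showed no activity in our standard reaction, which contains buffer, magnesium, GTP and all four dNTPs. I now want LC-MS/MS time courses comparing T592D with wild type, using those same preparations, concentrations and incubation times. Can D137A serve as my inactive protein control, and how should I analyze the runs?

Most people would use D137A as the negative control and expect it to track a blank without enzyme. For your experiment, that is the right choice.

Caution is needed when dNTPs are measured in cells overexpressing a regulatory mutant. There, D137A can give pools between empty vector and wild type, and a catalytic mutant such as D207N is the proper null. Results vary between labs and the cause is unsettled, so check it directly if you ever move to cellular pools. Your cells only supplied the protein. Hydrolysis will take place in a defined mixture, under the very conditions in which you found D137A inactive.

You can proceed as follows.

1. Thaw the preparations and confirm their concentrations, so that each reaction receives your usual amount of protein.

2. Make one master mix, and divide it among wild type, T592D, D137A and a blank containing only protein storage buffer.

3. Start the reactions at your standard temperature. Withdraw samples at time zero and at several points within your established incubation period, quenching them all identically.

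4. Add internal standards, and quantify each dNTP against a calibration curve.

5. Plot concentration against time. Confirm that D137A follows the blank, as you would for any negative control. If both decline, look for contamination or sample handling losses.

6. Fit the early, linear part of each curve. Subtract the blank's rate of loss, and divide by enzyme concentration to obtain a rate per subunit.

7. Repeat on separate days, and report the ratio of the T592D rate to the wild-type rate for each nucleotide, with a confidence interval.

State the enzyme, GTP and substrate concentrations with your results. If D137A follows the blank, you can describe it as having no detectable activity under those conditions.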